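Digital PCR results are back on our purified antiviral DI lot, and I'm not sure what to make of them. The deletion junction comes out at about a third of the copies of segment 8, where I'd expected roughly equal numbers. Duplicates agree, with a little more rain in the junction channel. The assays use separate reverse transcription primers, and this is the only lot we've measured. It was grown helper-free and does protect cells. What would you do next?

I'd check the measurement before doubting the lot. Digital PCR counts cDNA, and separate reverse transcription primers can easily produce a threefold difference. Agreeing duplicates would share that bias.

1. Repeat from the same RNA with one reverse transcription reaction, using a universal influenza primer for the conserved vRNA end, and split the cDNA between both assays. Heat RNA and primer at 65°C for five minutes and chill first. Include segment 5 as a second reference and a no-RT control. A ratio near one points to the original priming.

2. Alongside that, run a linearized plasmid or synthetic DNA carrying both targets. If the junction reads low there, try an annealing gradient of about 55 to 63°C. Also move your existing threshold to include the rain, although a little rain is unlikely to explain the whole gap.

3. If the gap persists, run quantified in vitro transcripts of both targets through the full workflow, since DNA controls can't reveal reverse transcription bias.

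If those read correctly and segments 5 and 8 agree, the shortfall is probably real. The producer cells supply the missing protein, so particles lacking the DI segment can still grow and may accumulate at very low multiplicity. Compare an earlier passage, and use end-to-end RT-PCR to look for other deletions that your junction assay misses. If the inoculum was very dilute, try about 0.01 PFU per cell from early seed next time, and see whether the ratio and protection improve.

Since the lot protects, keep using it, with doses based on measured activity, and freeze some RNA aliquots as a reference for future lots.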